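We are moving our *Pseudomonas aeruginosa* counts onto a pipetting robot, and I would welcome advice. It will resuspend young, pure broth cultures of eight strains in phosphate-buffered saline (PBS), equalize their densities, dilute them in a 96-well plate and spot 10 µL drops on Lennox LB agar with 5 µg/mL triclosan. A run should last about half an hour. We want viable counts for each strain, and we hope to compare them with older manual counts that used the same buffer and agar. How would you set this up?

I would change the agar first. Your strains are intrinsically resistant to triclosan, but half an hour in PBS makes *P. aeruginosa* form fewer colonies on those plates. Expect a shortfall of about a quarter to four-fifths, varying by strain. The cause is unexplained, and precise pipetting won't remove it.

1. Prepare Vogel–Bonner minimal (VBM) agar without triclosan. It recovers cultures as well as plain LB agar, so you can keep PBS in the robot.
2. Make the 1:10 series by transferring 20 µL into 180 µL, mixing and changing tips at each step.
3. Spot the whole series on VBM, incubate at 37 °C and count drops with well-separated colonies. CFU/mL equals colonies × dilution factor ÷ 0.01 mL.
4. Because your older comparisons are at stake, run a recovery check. Split each strain between PBS and LB processing, and take both portions through the actual handling steps. Match the old timing too, since a different exposure may change the loss.
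5. Put full dilution series from both portions on triclosan agar and on VBM. Do this in three independent runs.
6. Compare the four counts for each strain. If they match and fall tenfold per dilution, the old protocol is acceptable for that strain. If triclosan counts drop only after PBS, either VBM or LB processing will serve. If they drop after both liquids, change the agar.

Should you choose LB processing, use it for resuspension, density adjustment and every dilution, and spot promptly because the cells can multiply. Don't substitute an untested buffer. If you later add mixed samples, LB processing isn't established for them, and you will need uninoculated material on VBM to check the background.

Make VBM the robot's standard plate, and repeat any old comparison involving a strain that shows a loss.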